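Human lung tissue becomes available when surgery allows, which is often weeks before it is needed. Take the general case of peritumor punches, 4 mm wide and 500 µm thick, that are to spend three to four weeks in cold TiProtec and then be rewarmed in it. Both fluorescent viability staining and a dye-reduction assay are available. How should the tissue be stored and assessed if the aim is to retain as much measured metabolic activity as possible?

The usual approach is to use complete TiProtec and confirm survival by live/dead staining, but this can approve punches that have lost most of their metabolic signal. The better procedure follows from how each reading arises.

First, a cell stains as live when its esterases work and its membrane is intact. Alamar Blue fluorescence instead accumulates as cells reduce the dye. Over a fixed incubation, approximately:

Fluorescence = blank + constant × living cells × reducing activity per cell.

Staining bears on the number of living cells but does not measure the last factor. Two slices can therefore stain alike and differ severalfold in fluorescence, so metabolism must be measured directly.

Second, punches start with different amounts of tissue. Subtracting blanks and dividing by the starting value accounts for this:

Retained activity = (final reading − final blank) / (baseline reading − baseline blank).

Third, formulation strongly affects this ratio. In human lung punches stored cold for three to four weeks and rewarmed in their storage solution, TiProtec's iron chelators lower it. Without them, about half of fresh activity remains at four weeks, roughly five times as much as with them. Testing at two weeks, when complete TiProtec is still the default, does not show the penalty.

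The chelators may deplete iron needed for respiration, or they may suppress dye reduction reversibly, in which case a higher reading need not mean better tissue. Under either explanation, omission raises the reading just after rewarming.

The procedure is therefore as follows.

1. Rest the punches overnight in culture medium.

2. Incubate triplicate punches singly in 445 µL warm phenol-red-free DMEM/F-12 with 5 µL Alamar Blue for 2 h at 37 °C, shaking. Read them and their blanks at 560/590 nm for the baseline.

3. Make TiProtec without deferoxamine and without LK 614, and add 1% penicillin/streptomycin.

4. Hold the punches in 500 µL at 4 °C for the 21–28 days, without exchanges.

5. Rewarm for 3 h at 37 °C in that chelator-free solution, repeat the assay, and report retained activity alongside any staining.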